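Routine heating or freezing can disable the delicate parts of a preparation while sparing its bulk. Yeast membranes, for example, lose proton-pump activity in frozen storage, even with glycerol. Other enzymes keep producing a signal, so the assay seems to work while understating the pump. Any function measured after such handling may reflect only the survivors.

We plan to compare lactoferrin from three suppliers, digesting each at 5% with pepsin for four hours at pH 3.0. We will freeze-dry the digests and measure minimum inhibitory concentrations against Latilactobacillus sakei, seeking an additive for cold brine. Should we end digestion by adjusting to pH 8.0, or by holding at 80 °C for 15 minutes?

The second route puts a temperature treatment between making an activity and measuring it. The hot bath would act as the freezer does, with the digest's sensitive components in the pump's position, and all three suppliers might look poor.

Take the first route. Heating can make this digest about twentyfold less antibacterial, possibly by unfolding or aggregating larger fragments. The heat tolerance of one peptide, lactoferricin, is no assurance, since a crude digest may contain little of it. Unlike freezing, this step can't be omitted without a replacement, because the pepsin must be stopped.

1. Stir in 1 M NaOH gradually until the pH is stable at 8.0.
2. Freeze-dry each digest whole, without heating.
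3. Assay beside undigested lactoferrin and a salt-matched enzyme blank, expressing doses as starting protein.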